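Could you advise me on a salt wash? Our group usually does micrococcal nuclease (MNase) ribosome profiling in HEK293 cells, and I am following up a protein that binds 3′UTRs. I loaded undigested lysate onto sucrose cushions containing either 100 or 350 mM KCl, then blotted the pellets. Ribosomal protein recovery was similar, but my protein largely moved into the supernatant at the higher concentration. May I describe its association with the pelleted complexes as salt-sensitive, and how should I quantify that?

Footprints from 3′UTRs generally endure high salt but succumb to MNase, so digestion at 350 mM can retain more than digestion at 100 mM or with extra enzyme. Not every laboratory sees this, so test both salts on one lysate when you next make footprints.

Your material was undigested, which means salt had no MNase reaction to influence. The usual wash interpretation holds. Blot equivalent proportions of pellet and supernatant, calculate pellet signal divided by their sum, and confirm equal ribosome recovery across replicates. Then report the association as salt-sensitive.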